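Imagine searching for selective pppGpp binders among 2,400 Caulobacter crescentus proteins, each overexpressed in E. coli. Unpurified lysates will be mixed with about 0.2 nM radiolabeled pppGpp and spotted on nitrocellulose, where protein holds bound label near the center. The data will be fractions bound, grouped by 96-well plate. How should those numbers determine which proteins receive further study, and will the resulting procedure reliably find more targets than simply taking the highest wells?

These lysates are unpurified, so every well contains host proteins that can bind both GTP and pppGpp. Some library proteins do too. A well's fraction bound, f, includes such binding, as do its plate's mean, m, and standard deviation, s.

The score is Z = (f − m)/s, so detection depends on the neighbors. If unlabeled GTP reduces m and s while a selective protein keeps its signal, that protein's Z rises. This mechanism is likely but unproven. What is known is that a target just below the cutoff can become a top hit with GTP, while many others drop out. Competing only the plain hits would miss it, and using only GTP could hide proteins that bind both.

The two conditions therefore complement each other. Is a gain guaranteed? No. It is known only for PurR, and variation between runs might account for it. You can check locally by scoring borderline dilutions of a known selective binder both ways in three paired runs.

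For discovery, screen every lysate with and without 100 µM GTP, score each condition separately, and confirm wells exceeding 2.5 in either with purified protein.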